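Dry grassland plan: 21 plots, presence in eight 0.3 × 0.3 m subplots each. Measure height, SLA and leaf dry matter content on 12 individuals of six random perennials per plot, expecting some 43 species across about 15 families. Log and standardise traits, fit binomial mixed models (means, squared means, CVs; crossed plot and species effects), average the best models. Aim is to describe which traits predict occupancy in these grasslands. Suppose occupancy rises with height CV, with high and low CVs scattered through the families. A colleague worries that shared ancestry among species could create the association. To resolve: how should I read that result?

Each height CV starts with 12 plants of one species in one plot and ends up paired with that species' presence across eight subplots. That gives about 126 records from 43 species. The species effect handles repeated appearances of the same species, although it does treat relatives as independent.

For ancestry to create the slope, related species would have to resemble each other in both height CV and unexplained occupancy, as they would if grasses were all variable and ubiquitous while other families were uniform and sparse. Your high and low CVs are scattered through some 15 families, so the clustering that this explanation needs is missing. Some resemblance within genera could remain, but it is much more likely to affect the uncertainty slightly than to generate the association. Your aim is also to describe prediction in these grasslands, which does not require independent evolutionary origins.

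The other place the number could change meaning is in calculating the CV. Pooling heights across plots would give widespread species extra variation simply because they were sampled in more environments. Your design supplies a CV within each plot from the same number of plants, which avoids that. Twelve plants give a fairly noisy estimate, but such noise would usually weaken a slope.

I would read the result as it stands: among the perennials sampled in these grasslands, greater local variation in height predicts higher subplot occupancy, given the other traits modelled. Shared ancestry is an unlikely explanation, and showing your colleague the CVs by family should make that clear. Keep the wording associative, since variable height could help a species occupy more microsites or could result from its doing so.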